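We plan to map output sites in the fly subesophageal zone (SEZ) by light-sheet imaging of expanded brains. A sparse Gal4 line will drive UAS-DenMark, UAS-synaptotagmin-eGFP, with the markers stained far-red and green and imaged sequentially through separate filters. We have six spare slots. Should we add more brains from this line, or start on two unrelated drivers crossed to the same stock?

Most people would worry about bleed-through, but your well-separated dyes and sequential imaging take care of that.

I'd look instead at the premise that the reporter rests completely unless activated. Supposedly quiet components often keep some activity, which matters most when the wanted signal is small. In neutrophil recordings, an anion current thought to be silenced by preventing swelling and replacing chloride still flows, and gets counted as cation current. Likewise, GFP from undriven cells would be counted among your few neurons' outputs, and extra brains would just reproduce the overestimate.

This reporter can give aberrant green SEZ staining regardless of the driver, probably through expression that needs no Gal4. The evidence is qualitative, and I can only suspect that it will show after expansion.

Take the unrelated drivers, then, and treat any green pattern common to all three lines as suspected background. Also reserve slots for offspring of the reporter crossed to flies without Gal4, expanded, stained and imaged identically in the same batch. Those should settle the matter. Claim SEZ output only for puncta that clearly exceed them and follow branches mapped with a membrane marker.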